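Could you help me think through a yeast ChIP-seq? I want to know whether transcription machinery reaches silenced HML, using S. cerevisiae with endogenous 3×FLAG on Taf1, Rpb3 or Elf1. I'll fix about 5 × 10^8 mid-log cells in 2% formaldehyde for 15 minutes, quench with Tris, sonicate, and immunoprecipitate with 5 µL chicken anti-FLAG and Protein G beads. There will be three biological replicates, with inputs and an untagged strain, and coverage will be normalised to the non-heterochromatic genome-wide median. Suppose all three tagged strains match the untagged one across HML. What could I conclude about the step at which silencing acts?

The logic of the three tags is sound. Taf1 reports TFIID recruitment, Rpb3 reports Pol II, and Elf1 reports elongation complexes, so losing all three would ordinarily point to a block at or before assembly of the preinitiation complex. That depends on the immunoprecipitation recovering the tagged proteins, though, and yours is unlikely to.

Chicken antibodies are IgY, which does not bind appreciably to Protein G or Protein A. Unless you add a bridging antibody, the anti-FLAG and its bound chromatin will stay in the supernatant and be discarded. You will sequence the background that sticks to the beads, and the tagged strains will resemble the untagged one at HML and everywhere else. Replicates will simply reproduce that background, and normalising to the genome-wide median will put it on a respectable-looking scale without restoring any enrichment.

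Use a mouse anti-FLAG such as M2 with Protein G, or keep the chicken antibody and capture it with anti-IgY beads. Before sequencing, confirm by qPCR that each tagged strain shows clear enrichment over the untagged strain at active genes, using ribosomal protein gene promoters for Taf1 and gene bodies such as PMA1 or ACT1 for Rpb3 and Elf1. Include tagged sir2Δ or sir4Δ strains to show that you can detect each factor at HML when silencing is lifted. Take care with reads from sequences that HML shares with MAT and HMR, so that they are assigned to the right locus.

With those controls working, absence of all three factors would support silencing acting at or before stable TFIID recruitment. With the protocol as written, you could conclude nothing about the step at which silencing acts, because a failed pull-down predicts the same result.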